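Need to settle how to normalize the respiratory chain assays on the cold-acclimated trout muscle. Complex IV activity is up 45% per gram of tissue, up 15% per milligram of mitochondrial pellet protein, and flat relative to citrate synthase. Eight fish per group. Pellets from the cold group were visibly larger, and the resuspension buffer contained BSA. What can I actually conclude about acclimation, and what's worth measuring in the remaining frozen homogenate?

Your data support greater oxidative capacity per gram of muscle, with no detectable change in complex IV relative to citrate synthase (CS). The likeliest explanation is more mitochondrial material, since a flat ratio implies that CS also rose by roughly 45%. I'd report activity per gram as the main result and the CS ratio alongside it. This assumes a common assay temperature and that the per gram values came from homogenate, since values calculated from pellets also depend on recovery.

I wouldn't interpret the 15%. BSA counts as protein and contributes a different share depending on pellet size and resuspension volume. Subtracting a buffer blank helps, but crude pellets also contain myofibrils and other membranes. For the same reason, larger pellets are only suggestive.

You can't yet distinguish more mitochondria from larger or more enzyme-rich ones, or claim better coupled respiration. With eight fish per group, give the confidence interval on the ratio, as a modest change could be missed.

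In the frozen homogenate, first measure CS, complex IV and total protein together for all sixteen fish, correcting for any BSA there too. If both enzymes rise per milligram of homogenate protein, differences in tissue water or lipid are unlikely to explain the result. Comparing total pellet CS with total homogenate CS also shows whether recovery differed between groups.

Next, add complexes I and II to see whether the rest of the chain follows. Cardiolipin is the most useful independent check on inner membrane content, because CS itself can respond to cold. I'd give mtDNA lower priority, as it tracks mitochondrial content poorly. If cardiolipin rises in proportion, membrane expansion is well supported, whereas a flat result would suggest more enzyme per unit of membrane.

Aliquot at the first thaw and run complexes I and IV that day, with identical freeze-thaw histories for both groups.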